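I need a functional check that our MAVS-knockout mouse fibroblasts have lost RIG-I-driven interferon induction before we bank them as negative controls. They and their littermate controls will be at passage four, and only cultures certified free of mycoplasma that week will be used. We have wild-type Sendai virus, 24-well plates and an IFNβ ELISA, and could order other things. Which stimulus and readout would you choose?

Mycoplasma is the first thing most people would raise about an interferon assay, but your certification covers it.

The convenient stimulus here counteracts the pathway it activates, and that can be a poor way to judge a knockout. Wild-type Sendai induces normal interferon in fibroblasts without TRAF6, for example, although that protein contributes. Viral antagonism may be the reason. For a loss to be hidden like that, though, enough of the pathway must remain to produce interferon.

Your cells lack MAVS, the core adaptor through which RIG-I induces interferon, and wild-type Sendai readily reveals its absence. Use the virus you have. Infect both lines in triplicate at your usual dose, include mock wells, and measure IFNβ after overnight incubation. The controls should respond strongly while the knockouts stay near background. If they do, bank the cells.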